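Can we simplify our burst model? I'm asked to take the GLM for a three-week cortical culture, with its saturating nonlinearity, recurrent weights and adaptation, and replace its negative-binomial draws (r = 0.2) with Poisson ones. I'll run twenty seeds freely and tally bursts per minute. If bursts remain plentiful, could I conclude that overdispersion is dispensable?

A tally records entries into a state and says little about exits. Yet when a state maintains itself at saturation, exits are where noise is likely to count, because high excursions achieve little and low ones can cause collapse.

Our excess variance grows as the square of the mean count, so it is concentrated within bursts, where runs of zeros probably cut off the recurrent drive. My tally could look healthy while the network spent much too long bursting, and I would approve a distorted model.

So the answer is no. Overdispersion appears to be mainly a way out of bursts, and with fixed weights I should expect Poisson bursts to be both plentiful and prolonged. I would expect scarcity after refitting under Poisson. I'll time every burst under both samplers, with one detection threshold, and compare durations, sizes and intervals with the recording. If Poisson stretches them beyond the culture's, the negative binomial stays.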